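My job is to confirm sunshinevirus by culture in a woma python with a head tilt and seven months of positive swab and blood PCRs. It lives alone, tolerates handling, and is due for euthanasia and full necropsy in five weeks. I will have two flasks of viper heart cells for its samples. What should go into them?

I needn't worry that the positives come from a cage-mate, since it has none and its blood is positive too. What I should question is my urge to sample wherever the symptoms originate. After a long illness, the place that works worst may hold little viable agent, perhaps because the host's defences did part of the harm.

The tilt would send me to the hindbrain, and I could lose half my attempts there. In chronically infected carpet pythons, brain has the most reliable lesions but doesn't yield virus, while swabs and liver or kidney do. For a woma that is only a suspicion, so I'll freeze some brain for comparison if another flask becomes available.

Meanwhile I'll take weekly oral-cloacal swabs into buffered saline and freeze portions. The one with the highest qPCR load gets the first flask, after clarifying and 0.45 µm filtration, with antibacterial and antifungal agents in the medium. Liver and kidney, pooled, homogenised and clarified, get the second.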